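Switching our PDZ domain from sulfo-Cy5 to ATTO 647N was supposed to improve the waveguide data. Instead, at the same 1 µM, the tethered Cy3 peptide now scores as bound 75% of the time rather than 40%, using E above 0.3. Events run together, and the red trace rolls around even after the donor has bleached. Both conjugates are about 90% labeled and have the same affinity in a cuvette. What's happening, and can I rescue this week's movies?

Most likely the ATTO 647N conjugate is sticking to the waveguide walls and floor. That dye is positively charged and much more hydrophobic than sulfo-Cy5, and adsorbed protein gives a wandering red background through weak direct excitation by the green laser. This pushes apparent E over 0.3 and fills the gaps between events. Red signal that outlasts the donor can't be FRET from it, and your cuvette result argues against tighter binding. Leftover free dye could contribute, so check for it on a fluorescence scan of a gel.

For a quick test, compare wells lacking peptide in the old and new movies. Sticking should give rolling red signal there mainly with ATTO 647N, often building over time and lingering after washout. If sulfo-Cy5 now does it too on a fresh chip from this batch, blame the passivation.

You may well rescue the movies by requiring a donor drop, since real binding should dim Cy3 while red background won't. Raising the E threshold or subtracting a constant won't fix a moving background. Correct for background and bleed-through, cut each trace at donor bleaching, and mask blinks, where green falls to background. Then calculate A × (D − D0)² for each frame, where A is red, D is green and D0 is the median of that trace's unbound green plateau. This stays near zero for sticking and becomes large on binding. Since brightness varies between wells, set one threshold per trace, between the baseline and clearly anticorrelated events.

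This score can miss low-FRET binding and needs validating on your data. As a cross-check, fit the green channel with a two-state hidden Markov model, and use simultaneous red rises as confirmation. Try both on the sulfo-Cy5 movies first, where they should give about 40% if the red baselines are flat, then see whether the new occupancy and dwell times agree. Discard wells without two clear donor levels, and treat the rates as provisional, because protein stuck beside the peptide may also bind or quench it. If the donor events run together too, repeat the experiment.

For the next run, I'd return to sulfo-Cy5 on a fresh chip, with an oxygen scavenger and about 2 mM Trolox. Alexa Fluor 647 is another hydrophilic choice. If you need ATTO 647N's photostability, repurify the conjugate, block with BSA, try 0.05% Tween 20, and drop to 200 to 300 nM, accepting fewer events. Check that the empty wells stay flat before collecting a full set.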